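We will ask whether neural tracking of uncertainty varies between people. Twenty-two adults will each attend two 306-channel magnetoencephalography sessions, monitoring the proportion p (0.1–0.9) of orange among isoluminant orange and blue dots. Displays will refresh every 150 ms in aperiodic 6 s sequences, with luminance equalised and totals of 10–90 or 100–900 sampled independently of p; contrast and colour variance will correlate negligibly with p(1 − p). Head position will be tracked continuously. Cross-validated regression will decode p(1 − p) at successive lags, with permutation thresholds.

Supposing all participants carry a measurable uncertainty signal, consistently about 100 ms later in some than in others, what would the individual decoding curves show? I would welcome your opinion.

Let's draw lag along the bottom and decoding accuracy up the side, with one curve per person. Each display evokes a response carrying information about its p(1 − p), so accuracy should rise when that information reaches the sensors and fall as it fades. Because we fit each person's own decoder at every lag, we impose no common timing or topography.

We should first ask whether the rapid stream could hide the delay. Responses to successive displays overlap, and holding each value for 150 ms broadens the curve. But everyone gets the same broadening, which blurs a peak without removing a shift. With periodic values we could confuse one cycle with the next, whereas here neighbouring displays mostly contribute noise. To lose the difference, our peak estimates would need errors approaching 100 ms. With 40 displays per sequence and two sessions, a rough expectation for a measurable signal is a few tens of milliseconds.

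Next, could signal strength masquerade as timing? A stronger signal crosses the permutation threshold sooner, so anatomy or head position could alter the apparent onset. That matters if we define latency as the first significant lag. But scaling a response does little to its peak time, and head tracking lets us correct for movement. We should therefore compare peaks or align the normalised curves.

So we expect each participant to show a hump of above-chance decoding, with the slower people's humps displaced about 100 ms to the right. Heights and widths will vary, and the curves will probably overlap, but the early and late ordering should recur when we analyse the two sessions separately. The group average would be broader and lower, possibly with a shoulder, while the individual curves should reveal the latency difference.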